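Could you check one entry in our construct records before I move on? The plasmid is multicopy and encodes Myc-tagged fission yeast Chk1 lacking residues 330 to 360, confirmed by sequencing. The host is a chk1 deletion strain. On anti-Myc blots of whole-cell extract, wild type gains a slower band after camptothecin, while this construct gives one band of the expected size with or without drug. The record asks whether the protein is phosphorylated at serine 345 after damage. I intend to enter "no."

Go ahead and enter "no." Your deletion removes residues 330 to 360, so the protein has no serine 345 to phosphorylate.

A single band needs more work when a mutant still carries that serine. With multicopy expression, the shifted fraction is already small, and a mutation can make it invisible even beside a responsive wild type. In that case you would immunoprecipitate from about 10 mg of extract and blot for phospho-S345 and the tag before deciding. Here there can be no weak S345 signal for the extract blot to miss, and enrichment would not change your answer.

Complete the record with the words "No, S345 is deleted," and attach the sequencing result. File the blot alongside it as evidence that the protein is expressed at the expected size and that the drug produced a response in wild type. Keep the statement specific to serine 345, because neither the deletion nor the single band establishes the state of other sites. You need no further experiment for this entry.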